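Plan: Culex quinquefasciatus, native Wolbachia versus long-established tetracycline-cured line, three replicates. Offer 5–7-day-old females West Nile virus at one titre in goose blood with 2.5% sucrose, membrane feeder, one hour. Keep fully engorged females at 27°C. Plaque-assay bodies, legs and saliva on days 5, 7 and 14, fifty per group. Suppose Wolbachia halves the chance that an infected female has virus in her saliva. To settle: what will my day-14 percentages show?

I start with what a saliva plaque assay counts, which is infectious virus delivered into the collection medium above the detection limit. A negative could mean no virus in the glands, or just too little saliva. That will probably lower the positive percentage in both lines, but to erase or mimic a halving, collection would have to differ about twofold between them. I see no particular reason for that, and a long-established cured line should be free of direct tetracycline effects.

Could virus decay in the feeder matter? West Nile virus may lose a little infectivity over an hour in warm blood, but probably little relative to the log-scale dose changes that strongly shift infection rates. Both lines get the same hour, so bias would require rapid decay together with quite different feeding times. Even then, it would mainly change how many females become infected, which the body assays reveal. By day 14, residual blood-meal virus will not be creating false body positives.

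I also wonder whether day 14 is late enough for the Wolbachia females to catch up. That could happen if the symbiont merely delayed spread, but I am supposing that it halves the chance of positive saliva, and nothing in this design would hide such a difference. If it did nothing, I would expect similar saliva percentages among infected females in both lines.

So I expect the day-14 percentage of body-positive females with positive saliva to be about half as high with Wolbachia, for example 20% against 40%, although the absolute levels depend on dose and colony. Percentages of all fed females will show the same halving if body infection rates are similar, and a larger gap if Wolbachia also reduces infection. The legs will show whether the restriction comes before or after dissemination.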